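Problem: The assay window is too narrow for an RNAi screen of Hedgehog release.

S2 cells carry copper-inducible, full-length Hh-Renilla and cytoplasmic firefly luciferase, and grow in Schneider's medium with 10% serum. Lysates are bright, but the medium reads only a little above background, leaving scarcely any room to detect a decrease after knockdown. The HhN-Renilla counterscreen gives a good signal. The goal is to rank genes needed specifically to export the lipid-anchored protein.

Likely cause: The cells may have too little cholesterol to mature the reporter. Hh consumes cholesterol when it cleaves itself, insect cells make no sterols, and serum may not meet the demand from overexpression. Precursor then lights up the lysate while remaining largely in the endoplasmic reticulum. Longer plate reads will not fix this, and knockdowns that alter processing could be ranked as export genes.

Remedy: Supplement with cholesterol before and during expression, and settle the dose before screening.

1. Prepare complete medium with water-dispersible cholesterol at 0, 0.5×, 1× and 2×. For a 250× concentrate, 1× is 4 µL per mL. Include carrier alone if available, because cyclodextrin could itself affect release.

2. Start both reporters on these media once transfection is complete, or earlier if time is short. Five days of supplementation before induction is an established schedule. Maintain each dose at every medium change.

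3. Induce the metallothionein promoter for 36 hours in fresh supplemented medium with 100 µM copper sulfate.

4. Blot lysates for the signalling domain. Calculate f = processed/(processed + precursor), using the processed band near 56 kDa and the precursor near 80 kDa.

5. Calculate R = medium Renilla activity/lysate Renilla activity. A shortage is indicated if cholesterol raises f and R for full-length Hh without raising R for HhN.

6. Screen at the lowest dose where f levels off and firefly readings indicate healthy cells.

7. Blot the hits, and report dose, f and R together. R/f approximates release relative to mature cellular protein, provided both forms are equally luminescent and only processed protein leaves.

Limits: If cleavage is already complete, expect little improvement and look elsewhere. Interpret the counterscreen cautiously too. HhN accumulates in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion, so it is not a freely secreted reference.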